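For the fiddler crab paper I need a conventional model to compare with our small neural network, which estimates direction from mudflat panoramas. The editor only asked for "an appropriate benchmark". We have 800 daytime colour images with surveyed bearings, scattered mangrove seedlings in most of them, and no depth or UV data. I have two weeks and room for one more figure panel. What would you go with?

I'd use a whole-image visual compass, based on the rotational image difference function. It's the standard model in arthropod navigation, needs no training and should take only a few days.

Convert the panoramas to the network's input resolution and channels. Rotate each test image in one-pixel steps against the training images, and take the bearing with the lowest root mean square difference. Normalise brightness and mask the sun. Give both models identical splits, separated by location, so that neighbouring views of the same seedlings don't inflate performance.

Also run the compass with the sky zeroed in all images, sparing bright mud. Bright sky can make it follow nearby seedling silhouettes, flattering your network. Zeroing may not help over pale mud, so judge the network against the stronger version.

For the panel, plot cumulative absolute angular error for the network and both compass versions, with chance as the diagonal and medians in the legend.

Skyline matching would be better only if your paper claims the network uses the horizon profile, which is often weak on mudflats.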